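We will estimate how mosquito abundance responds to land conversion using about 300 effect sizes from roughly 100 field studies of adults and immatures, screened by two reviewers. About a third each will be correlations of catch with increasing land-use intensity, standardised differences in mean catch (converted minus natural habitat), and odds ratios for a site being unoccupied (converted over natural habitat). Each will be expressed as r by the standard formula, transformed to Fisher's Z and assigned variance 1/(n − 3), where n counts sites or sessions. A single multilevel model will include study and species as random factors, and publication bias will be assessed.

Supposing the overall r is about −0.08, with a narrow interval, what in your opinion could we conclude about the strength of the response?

At face value, an r of −0.08 with a narrow interval suggests a precisely estimated but weak decline in mosquitoes with land conversion.

Mixing life stages, and occupancy with counts, could add heterogeneity, but the decisive problem is the direction of the odds ratios. If conversion reduces mosquitoes, the correlations and mean differences are negative, whereas the odds of a site being unoccupied rise, giving a positive r. The standard conversion preserves that sign, so a third of the effects enter backwards. Random factors for study and species will not correct this, and a large dataset can still give a narrow interval around the wrong value.

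With similar weights and true effects across the three groups, the reversed third cancels another third, leaving about a third of the real effect. An observed −0.08 would then correspond to roughly −0.24, though the actual value requires reanalysis.

You therefore could not conclude that the response is weak. Invert the odds ratios so they describe occupancy, refit, and compare the three effect types before judging strength or publication bias.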